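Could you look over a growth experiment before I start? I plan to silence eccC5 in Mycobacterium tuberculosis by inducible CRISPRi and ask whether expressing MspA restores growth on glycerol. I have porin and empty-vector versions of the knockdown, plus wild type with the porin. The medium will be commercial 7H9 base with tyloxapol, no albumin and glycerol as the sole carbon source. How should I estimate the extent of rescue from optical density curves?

First grow the porin and empty-vector knockdowns without inducer, with matched antibiotics, in two media. One is your commercial base. The other is self-made 7H9 lacking zinc sulfate, copper sulfate, ferric ammonium citrate and sodium citrate. Give both 0.5% glycerol and 0.01% tyloxapol, and no albumin-dextrose.

The reason is a related strain. An M. tuberculosis eccD5 knockdown expressing MspA lags in your kind of medium before any repression. Normal 7H9 zinc is enough to inhibit it, and so is the copper, although iron is tolerated. Its rescue therefore looks partial. Your eccC5 strain may or may not share this sensitivity, and wild type with MspA cannot tell you, because it grows normally. A medium lacking only copper could also miss it.

If your uninduced porin strain keeps pace with its counterpart in commercial base, stay with that base, and return to the metals only if rescue proves partial. If it trails only in commercial base, induce silencing in the medium with neither zinc nor copper added, and measure rescue against wild type grown in that medium too.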